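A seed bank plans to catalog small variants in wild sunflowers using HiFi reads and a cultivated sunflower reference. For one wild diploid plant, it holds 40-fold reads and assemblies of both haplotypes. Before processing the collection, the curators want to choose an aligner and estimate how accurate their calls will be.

Reads sample the whole wild genome, including sequence the cultivar lacks. Imagine a shared locus present in two copies, plus k copies of a related repeat missing from the reference. If all their reads align at that locus, a base peculiar to the extra copies appears at frequency k/(2+k). For k = 2, it mimics a heterozygote.

Depth does not enter that fraction, so more sequencing cannot dilute it. Mapping quality only compares available placements, and a mask only selects destinations. The damage can exceed that caused by polyploidy.

A test must therefore select on origin. Align both haplotypes to the reference, taking truth variants from regions that are one-to-one in both. Simulate reads at about 10-fold and 30-fold coverage, and call variants with and without restricting to reads drawn mostly from those regions. Precision that recovers and no longer declines with depth indicates mismapping.

Better repeat matching cannot supply a missing locus. Expect Winnowmap2 to trail minimap2 here, though it keeps pace in humans. Verify this with both, since evidence is sparse and minimap2-derived truth may favor minimap2.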